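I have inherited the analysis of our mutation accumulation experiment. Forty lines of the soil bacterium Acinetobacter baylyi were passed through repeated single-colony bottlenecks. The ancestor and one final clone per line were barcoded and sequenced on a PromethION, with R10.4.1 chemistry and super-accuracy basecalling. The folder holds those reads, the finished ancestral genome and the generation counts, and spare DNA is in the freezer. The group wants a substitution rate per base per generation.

These data arise as each line independently fixes a few chance mutations, so nearly every SNP has just one carrier. That worries me, because Clair3 can label a convincing SNP heterozygous, whereupon `--haploid_precise` silently removes it. One such loss erases the site from the whole experiment and lowers my rate. Revisiting Clair3's reported sites couldn't find it, while accepting all heterozygous calls would inflate the rate with a larger number of errors. Above all, I need a second source of candidates.

1. I'll check for about 100× depth and map every sample, including the ancestor, to the ancestral genome.
2. I'll run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, then give BCFtools the same alignments.
3. I'll filter them separately. Quality 30 and frequency 0.9 are too harsh, so I'll begin near 0.8 and inspect each quality distribution.
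4. I'll pool sites across callers and lines and recount them in every sample, entering N unless both strands give a clear majority. Variants already in the ancestor won't count.
5. I'll investigate discrepancies by running Clair3 without the haploid option. A heterozygous call returns only with support from BCFtools and the reads.
6. I'll retain repeats that map uniquely at normal depth, since a blanket mask would hide mutations these reads can resolve. Gubbins shouldn't be needed for separately propagated clones.
7. I'll compare the callers' actual alleles, because equal totals can conceal different mutations. Both trees should be star-shaped, and I won't trust a branch found in only one.
8. I'll divide total substitutions by the sum, over lines, of callable bases multiplied by generations.

The mislabelling is documented for only a few Enterobacterales and one software version, and this remedy hasn't been benchmarked. Both callers could also share basecalling errors. I'll send some spare DNA for Illumina sequencing, see whether mapping or polished assemblies agree better with it, and use the assemblies to examine doubtful lines.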